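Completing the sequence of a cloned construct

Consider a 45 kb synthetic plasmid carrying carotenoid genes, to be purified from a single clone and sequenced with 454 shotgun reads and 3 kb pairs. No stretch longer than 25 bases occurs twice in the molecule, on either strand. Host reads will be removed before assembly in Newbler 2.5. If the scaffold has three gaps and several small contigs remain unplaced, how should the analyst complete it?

Gap filling needs special handling when one contig stands for several places in a genome. In Newbler 2.5 assemblies of mixed Dehalobacter strains, for example, a collapsed repeat often has a tip that suits just one locus, so it overlaps imperfectly at others where it truly belongs. This plasmid has no repeat remotely as long as a 454 read, and it comes from one clone. Each contig has a single home, and the conventional requirement that overlaps agree through to the contig ends is correct.

Begin by taking the 1,000 bases facing each gap and searching them against all the contigs with BLASTN. Include the opposite flank in the search, because adjacent contigs may overlap without having been joined.

Next, orient the candidates and inspect the alignments. A proper overlap is essentially identical and runs to the end of the flank in one direction and to the end of the candidate in the other. Check isolated homopolymer differences against the reads, since these are common 454 errors. Reject a join if the candidate matches for a distance and then diverges in good-quality sequence. There is no second copy whose surroundings could account for the divergence, and so no reason to cut the contig to make it fit.

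If an accepted contig reaches only partway across, search again from its free end until the far flank is reached. Merge the pieces, writing each shared stretch once. A 900-base contig overlapping its flanks by 60 and 80 bases, for instance, supplies 760 new bases.

Finally, map the pairs back. They should cross both junctions with the expected orientation and spacing, and the added length should agree with the gap estimate. Accept each fill that passes. For any gap left over, place primers in the two flanks, amplify across it and sequence the product.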